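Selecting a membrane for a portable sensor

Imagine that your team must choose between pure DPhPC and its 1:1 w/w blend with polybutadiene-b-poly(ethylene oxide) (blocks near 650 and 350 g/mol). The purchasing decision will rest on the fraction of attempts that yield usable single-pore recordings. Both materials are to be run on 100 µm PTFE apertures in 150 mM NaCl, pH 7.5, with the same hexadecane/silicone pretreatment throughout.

**Expected fault:** DPhPC will seal while the blend leaks, making the polymer look like a bad purchase.

**Source:** Using one oil throughout seems fair, but this particular oil suits only one of the two membranes. Both seal on 4% hexadecane alone. The hybrid might be sensitive to silicone or might need more hexadecane than the mixture provides. You can correct the comparison without settling which.

**Correction:**

1. Prepare films and chambers free of silicone, as an inexpensive precaution.
2. For both materials, pretreat with a single drop of 4% v/v hexadecane in pentane, leaving out silicone oil entirely.
3. Allow about two minutes of drying, and spread the membrane material from a 5 mg/mL pentane solution.
4. Apply the same acceptance test before adding pores: a leak under about 0.1 nS and a capacitance that excludes an oil plug.
5. Divide usable recordings by total attempts for each material.

**If leaks persist:** Replace the film, clean the chamber and retry with a DPhPC control. Base the purchase on the yields obtained with 4% hexadecane alone.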